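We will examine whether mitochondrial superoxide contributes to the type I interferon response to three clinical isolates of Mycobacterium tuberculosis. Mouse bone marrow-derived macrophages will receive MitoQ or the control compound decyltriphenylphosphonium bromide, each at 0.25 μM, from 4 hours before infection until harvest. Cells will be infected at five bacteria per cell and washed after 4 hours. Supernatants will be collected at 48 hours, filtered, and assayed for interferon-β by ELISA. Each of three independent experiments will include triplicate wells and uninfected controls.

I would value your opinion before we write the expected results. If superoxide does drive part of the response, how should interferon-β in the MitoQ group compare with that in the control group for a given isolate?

MitoQ is a ubiquinone joined by a ten-carbon chain to a triphenylphosphonium cation. The membrane potential draws the cation into mitochondria, where the respiratory chain reduces the quinone to an antioxidant quinol that limits oxidative damage downstream of superoxide. Decyltriphenylphosphonium has the same cation and chain but no quinone, so it accumulates without providing that protection. In infected macrophages, less oxidative damage could mean less mitochondrial DNA reaching the cytosol, and hence less signalling through cGAS and STING to induce interferon-β.

Lipophilic cations can themselves depolarize mitochondria, which might alter cytokine output over roughly two days of exposure. However, 0.25 μM is a modest dose, marked disruption is mainly a concern at micromolar concentrations, and both groups receive the same amount of the carrier. The comparison is therefore well suited to revealing the antioxidant's contribution. Pretreatment allows accumulation before infection, and keeping the compounds present until harvest covers the period in which interferon is made.

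If superoxide drives part of the response, interferon-β at 48 hours should be lower with MitoQ than with the control compound for a given isolate. It should remain above the uninfected level, because antioxidant protection is incomplete and other triggers, including bacterial DNA in the cytosol, remain available. Uninfected wells should be near the detection limit with either compound.

The size of the reduction cannot be predicted and need not be equal across isolates, since one that depends more on mitochondrial oxidants should show a larger proportional fall. Average the triplicate wells and compare treatments within each experiment, using the three experiments as your replicates. Your expected result could read: “MitoQ will partially reduce interferon-β secretion relative to decyltriphenylphosphonium, consistent with a contribution from mitochondrial superoxide.”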